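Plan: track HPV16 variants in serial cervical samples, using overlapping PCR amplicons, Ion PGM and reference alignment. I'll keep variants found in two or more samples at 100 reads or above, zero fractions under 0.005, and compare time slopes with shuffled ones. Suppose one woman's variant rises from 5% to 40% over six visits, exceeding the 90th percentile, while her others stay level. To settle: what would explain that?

Amplicon depth will vary between visits, so could uneven PCR create the rise? Each fraction compares variant and reference reads from the same position, so depth mainly affects precision. Even at 100 reads, the standard error is roughly 2 percentage points at 5% and 5 points at 40%, far below the 35-point change. Very few starting templates could cause larger jumps, but these would scatter in either direction and should unsettle her other variants too. A climb over six separately amplified samples, with the others level, fits that poorly.

The best explanation is a real increase in the share of her sampled HPV16 genomes carrying this variant. The 90th percentile cutoff is lenient by itself, but the size of the change makes it persuasive. Cells harbouring the variant have probably expanded relative to other infected cells, through a viral advantage, immune escape or chance clonal growth. The trajectory alone does not distinguish these.

Record it as a rising variant, then annotate its gene and any amino acid change to guide follow-up.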